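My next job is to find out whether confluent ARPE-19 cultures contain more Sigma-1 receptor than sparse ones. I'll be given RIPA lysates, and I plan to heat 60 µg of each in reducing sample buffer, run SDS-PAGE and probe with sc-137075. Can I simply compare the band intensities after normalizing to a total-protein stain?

My signal will come from denatured protein separated by polypeptide size, and under those conditions this antibody gives one clean receptor band. The misleading signal with these lysates belongs to heavily loaded native gels, where a top region resembles a large oligomer but persists in knockout cells. I'm measuring abundance by SDS-PAGE, so I can read the blot normally.

I'll measure the band on an unsaturated exposure, divide by each lane's total-protein signal, and compare confluent with sparse cultures.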